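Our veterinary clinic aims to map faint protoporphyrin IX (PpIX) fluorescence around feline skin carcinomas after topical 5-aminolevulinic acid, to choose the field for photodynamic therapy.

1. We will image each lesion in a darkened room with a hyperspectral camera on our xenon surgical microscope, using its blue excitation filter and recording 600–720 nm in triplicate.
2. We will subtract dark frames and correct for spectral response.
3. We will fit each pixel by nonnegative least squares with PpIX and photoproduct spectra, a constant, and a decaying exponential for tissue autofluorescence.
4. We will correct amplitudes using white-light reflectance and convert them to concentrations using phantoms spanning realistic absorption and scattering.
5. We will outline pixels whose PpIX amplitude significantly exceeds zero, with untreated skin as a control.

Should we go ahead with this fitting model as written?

The margin will be drawn where PpIX is faintest, so I care most about what else could produce a small positive amplitude there. The constant and exponential can only describe a smooth background. Any unmodelled peak has to go into the residual or be assigned to PpIX or its photoproduct.

Feline skin carcinomas are often ulcerated and crusted, and bacteria on such surfaces can make coproporphyrin and uroporphyrin, especially when supplied with aminolevulinic acid. These emit near 620 nm, overlapping the PpIX peak at 635 nm. PpIX itself can also show a shifted peak near 620 nm in some environments, which phantoms may not reproduce. With no term for this light, I expect the fit to credit part of it to ordinary PpIX, possibly extending the field over colonised skin. Untreated skin would not reveal the problem, since it has neither the lesion's surface nor the precursor.

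The darkened room and dark frames deal with ambient light and camera offset, and the photoproduct term allows for bleaching across exposures. Reflectance correction should help with blood and pigment, but it only rescales an amplitude that may already be misassigned. Triplicates likewise reduce noise while repeating the same bias.

The xenon lamp adds another possible contribution. It emits strongly in the red, and even slight leakage through the blue filter could rival faint fluorescence after reflecting from skin. That light would carry the shape of the filter and the tissue's reflectance, which a constant need not match. I can't tell from the outline whether your filter leaks enough to matter.

Finally, even correctly identified PpIX need not mean tumour. Normal epidermis also makes it under the cream, so a test against zero could simply outline where the cream went. I am quite sure of that risk, and less sure how large the 620 nm contribution will be in your cats.

I would not go ahead as written. Add a component near 620 nm, report it separately, and draw the field where the 635 nm amplitude exceeds that of comparable normal skin given the same cream and incubation. Before relying on it, image a nonfluorescent white standard under the blue light, and include any leakage you find, weighted by tissue reflectance, as a background term.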